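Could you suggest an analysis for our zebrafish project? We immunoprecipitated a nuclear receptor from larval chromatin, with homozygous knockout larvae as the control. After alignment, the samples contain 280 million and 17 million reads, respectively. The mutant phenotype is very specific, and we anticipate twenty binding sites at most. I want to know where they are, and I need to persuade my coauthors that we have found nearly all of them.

The key decision is to call peaks on random ChIP subsets close to the control's size. Leaving MACS2 to scale down such a deep library may reveal only half the sites that subsets would.

1. Before deduplication, make five subsets of roughly 20 million reads with `samtools view -b -s 1.07`, using seeds 1 to 5 before the decimal point.
2. Call each against the knockout at q = 0.05. Add a full-depth call as a diagnostic, and set it aside if it finds less. This comparison matters because support for the approach is limited to a single factor and old software.
3. Obtain the fragment length L from strand cross-correlation. Repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`, expecting mostly noise.
4. Filter all ten pairs by irreproducible discovery rate, retaining peaks that consistently pass 0.01.
5. Show your coauthors both lists. Agreement suggests that strict thresholds are not hiding sites, while disagreement calls for other subset depths.
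6. Browse both tracks near related genes, report weak extras separately, and verify the sites in an independent clutch.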